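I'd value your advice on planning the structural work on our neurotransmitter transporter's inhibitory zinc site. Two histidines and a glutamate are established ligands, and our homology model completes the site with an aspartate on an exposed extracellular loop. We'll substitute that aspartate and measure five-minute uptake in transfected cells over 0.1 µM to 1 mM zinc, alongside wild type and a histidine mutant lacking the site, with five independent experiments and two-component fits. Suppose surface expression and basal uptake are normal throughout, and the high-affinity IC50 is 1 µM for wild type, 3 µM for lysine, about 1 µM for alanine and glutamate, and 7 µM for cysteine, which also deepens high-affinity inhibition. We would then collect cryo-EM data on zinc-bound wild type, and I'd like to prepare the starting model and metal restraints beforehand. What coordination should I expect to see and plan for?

The alanine result bears most directly on your restraints, because it removes the carboxylate that would contact zinc. Losing a direct ligand should ordinarily weaken binding substantially, yet the IC50 stays at 1 µM. Normal expression and basal uptake make a compensating change in the transporter unlikely. An IC50 is not a binding constant, but with five experiments, two-component fits and the histidine mutant to identify the low-affinity phase, you should see a large loss if there were one.

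Do the other substitutions require the aspartate to bind zinc? Glutamate might preserve a contact, but its tolerance says little when alanine does equally well. Lysine's threefold shift amounts to only about 0.7 kcal/mol, easily explained by a positive charge near the site. Cysteine is more striking, with weaker potency and deeper inhibition, but it introduces a thiol that can itself bind zinc or otherwise rearrange the loop. It may create a different site geometry that stalls transport more effectively. Both results suggest that this position is nearby, without showing that the native side chain touches the metal. Results differ between labs, however, on whether a position with this mutant pattern contacts zinc.

That leaves the homology model as the only support for the fourth bond, and exposed loops are where such models are least reliable. Zinc also needs no fourth protein ligand, since water readily completes its coordination. Water could conceivably replace the aspartate in the alanine mutant at little cost, but that would imply a weak, dispensable contact.

Building that bond in beforehand could mislead you. Carboxylates often have poor cryo-EM density, and a mobile loop will be worse, so a restraint could pull the aspartate onto zinc with little resistance from the map. Your structure would then appear to confirm a bond you had supplied.

I would expect the two histidines and the established glutamate, probably with water completing a roughly tetrahedral site. I am fairly confident about excluding the aspartate, and less so about the water, which you may not resolve. Restrain only the three established ligands, and leave the fourth position unassigned unless the density identifies it.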